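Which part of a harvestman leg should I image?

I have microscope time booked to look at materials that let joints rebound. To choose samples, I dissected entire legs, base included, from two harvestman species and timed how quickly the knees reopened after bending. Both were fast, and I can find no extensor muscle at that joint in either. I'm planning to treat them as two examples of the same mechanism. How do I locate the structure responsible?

Best answer: First establish that each species has a spring to find. An entire leg can remain hydraulic after it leaves the body. Where the coxa (the base) narrows strongly, hemolymph may stay inside, and bending the knee raises the pressure that then reopens it. Your two species could look identical on video for different reasons.

Start with fresh animals killed in ethyl acetate vapor, which leaves muscles slack. Avoid ethanol-fixed material, whose muscles shorten. Keep everything in buffered saline, look at how wide the coxal opening is, and record matching bends as follows for each species.

1. Film the knee on the animal, both at rest and with body pressure raised.
2. Take off the leg with its coxa and bend it several times, noting the order. A return that gets steadily slower may mean fluid is seeping out.
3. Cut off the coxa and try again. If a snap becomes a crawl lasting seconds, suspect pressure within the leg.
4. Sever the segments on both sides of the knee at their midpoints, and leave the ends unobstructed. This is your deciding test, because a knee that still opens quickly has no confined fluid to help it.
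5. For knees that pass, slit the ventral membrane without harming the dorsal hinge. If extension disappears, that membrane is your imaging target.

A species that slows at step 3 and stops at step 4 probably relies mainly on pressure produced by flexion. For now, your films show only passive extension independent of body pressure.

This approach has just a little qualitative support, from millipedes and centipedes, so don't assume either outcome in harvestmen. Cutting can itself disable a joint, and relative times won't tell you relative forces. To confirm, measure torque over a range of angles while controlling pressure. Live animals could also get help from body pressure or ground contact.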